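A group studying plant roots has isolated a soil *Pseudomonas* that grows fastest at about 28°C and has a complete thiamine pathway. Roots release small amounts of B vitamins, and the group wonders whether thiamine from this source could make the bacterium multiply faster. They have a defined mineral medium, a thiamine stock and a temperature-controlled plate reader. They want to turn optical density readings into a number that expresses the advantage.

During exponential growth, blank-corrected density follows OD(t) = OD₀ × exp(µt). The slope of ln(OD) against time is therefore µ, and the doubling time is ln2/µ.

As a simple model, let A(T) be the growth rate that internal thiamine synthesis can sustain at temperature T, and let B(T) be the rate that everything else permits. Unsupplemented cells grow at the smaller of A and B, while fully supplied cells grow at B. The advantage is then

R(T) = B(T)/min[A(T), B(T)].

Wherever synthesis keeps pace, R equals 1. Since A and B can respond differently to temperature, finding R = 1 at 28°C does not establish its value in cooler soil.

It follows that the group should measure both rates below, at and above the optimum, perhaps at 18°C, 28°C and 34°C. They should use thiamine-free base medium and washed, heavily diluted cells, run until the slower culture yields a slope, and report the supplemented-to-unsupplemented rate ratio at each temperature.

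Biotin can help *Staphylococcus aureus* at 30°C without helping at 37°C, but reports vary. Only this pilot will show where, if anywhere, thiamine helps their isolate.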